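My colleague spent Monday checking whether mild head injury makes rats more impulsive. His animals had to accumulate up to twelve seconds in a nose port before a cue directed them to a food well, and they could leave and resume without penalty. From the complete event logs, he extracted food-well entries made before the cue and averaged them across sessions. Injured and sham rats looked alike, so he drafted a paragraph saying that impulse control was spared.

The draft overreaches, because he has shown only that completed premature responses did not detectably differ. Rats pull out and quickly return several times more often than they reach a food well early, and injury could affect those aborted responses. He should recover them from the nose-port timestamps, counting each brief pre-cue exit and return without a well visit. He should then compare both kinds of response per trial, separately for short and long holds, since differences may surface mainly during long waits. Both outcomes belong in the revised paragraph.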